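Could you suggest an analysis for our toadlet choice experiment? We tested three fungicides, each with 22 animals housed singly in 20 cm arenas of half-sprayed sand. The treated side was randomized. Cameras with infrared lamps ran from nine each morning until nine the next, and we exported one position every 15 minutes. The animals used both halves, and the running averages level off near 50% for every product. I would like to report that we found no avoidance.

Your reading is reasonable, provided the usual tests agree. An even split is misleading when recording stops after an hour or so, before toads have moved much or selected resting places. Your cameras covered 24 hours, including the night, so that concern does not apply. The animals also encountered both surfaces and the estimates stabilized. Go ahead with the data you have.

1. Remove positions in a 2.5 cm band along the dividing line, where a toadlet could touch both surfaces.

2. Calculate each animal's occupancy as 100 × treated positions / (treated positions + clean positions). The toadlet is the replicate, giving you 22 values per fungicide. Your export interval is adequate, and using every frame would hardly alter the means.

3. Run a Wilcoxon signed-rank test against 50% for each product. Adjust the three p-values for false discovery rate, for example with the Benjamini-Hochberg procedure.

4. Show the individual values, with a median and confidence interval for each fungicide. These intervals describe the whole day, so you can use them to judge how much daily avoidance remains compatible with the data. Toadlets vary considerably, and a small preference may remain possible.

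5. Include hourly occupancy and your running averages in a figure, and state that animals visited both halves.

6. If you also want to describe activity, use the continuous footage to divide distance travelled on each side by time spent there. This is optional supporting information.

If the tests are not significant, write: "No avoidance of any of the three fungicides was detected over 24 hours on sprayed sand." Give the intervals alongside that sentence, and keep the conclusion to the species, substrate and application rates tested. There is no need to repeat the experiment.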